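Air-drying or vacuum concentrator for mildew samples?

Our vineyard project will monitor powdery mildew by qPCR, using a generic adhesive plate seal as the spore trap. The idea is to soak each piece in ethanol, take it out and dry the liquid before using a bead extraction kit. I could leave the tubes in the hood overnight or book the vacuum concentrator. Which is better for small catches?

I would choose neither, because both commit you to extracting a solvent residue. With Aspergillus and Talaromyces on adhesive PCR film, that route can turn a loaded trap into a negative reaction. The data are few and the loss is unexplained, so there is no basis for trusting a different drying method to prevent it. Regard it as a risk for mildew too.

Try placing the loosely folded seal directly in your bead tube with lysis buffer and beating it there. For those two fungi, Microseal 'B' with PowerSoil Pro can deliver about as much DNA as spores alone. Other adhesives can do worse, even if the seal comes out looking fine.

Before the season, load pieces with about 10,000 mildew spores each and let them dry. Compare three with three seal-free doses, plus an unloaded piece. Check an aliquot of each extract with added known DNA, diluting or cleaning and retesting if it comes up late. Adopt direct beating if yields are within about twofold, including at your small catch sizes. If they stay low without inhibition, switch the seal or the lysis conditions.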